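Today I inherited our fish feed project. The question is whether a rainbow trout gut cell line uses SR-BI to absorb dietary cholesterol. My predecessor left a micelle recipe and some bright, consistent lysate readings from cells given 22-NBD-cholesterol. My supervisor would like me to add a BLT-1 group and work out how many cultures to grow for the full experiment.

Bright readings tell me that the label gets in, but not how. Human Caco-2 cells are the warning here. With micellar delivery, BLT-1 can suppress 21-methylpyrenyl-cholesterol uptake by more than 60% while the NBD reading stays level with vehicle. If trout cells behave similarly, growing more cultures will achieve nothing. That picture has narrow support and varies by lab, so I must check it in fish.

First, I'll obtain the pyrene analogue and run it beside NBD. Each goes in at 5 µM, in lipid mixtures with either 2 or 5 mM taurocholate, for three hours, provided the cells tolerate it. I want a large gain once mixed micelles form. Little gain would suggest entry that sidesteps the carrier.

For the readout, I'll rinse with buffer containing 2 mM taurocholate and dissolve the cells in 0.5% SDS. Standards go into trout cell lysate. Pyrene is read at 330/400 nm and NBD at 470/530 nm.

Next, I need to know whether NBD is a fair passive reference. Mouse macrophages lacking SR-BI can take up less of it, and so can Caco-2 cells on high-dose ezetimibe. Alongside the carrier test, I'll try ezetimibe and knock down SR-BI or NPC1L1.

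Then comes a small BLT-1 pilot, starting at 10 µM. Lower pyrene with steady NBD would point to specific inhibition. Losing both signals wouldn't prove an artefact, so I'd repeat the treatment in cells without SR-BI. No change in either would send me to check expression and inhibitor activity, including whether BLT-1 works on the trout protein.

Only then will I put the responsive tracer's effect and variance into a power calculation. I'll save the spare NBD for lipid droplet work, since mammalian cells esterify and store it, whereas they don't detectably esterify the pyrene probe.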